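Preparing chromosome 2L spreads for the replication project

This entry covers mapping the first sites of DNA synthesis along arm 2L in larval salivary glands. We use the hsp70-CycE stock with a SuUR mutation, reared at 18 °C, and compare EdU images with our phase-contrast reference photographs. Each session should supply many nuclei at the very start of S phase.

1. Collect larvae about to pupate, because their natural S phases are mostly over.
2. Heat them at 35 °C for 30 minutes. The standard 37 °C delays and scatters entry, probably because blocked transcription restarts unevenly.
3. Rest them at room temperature for 70–90 minutes, the window in which nuclei enter.
4. Dissect, label with 4 µM EdU in PBS for 7–10 minutes, and fix immediately to preserve early patterns.
5. Inspect patterns against unshocked controls, because timing can vary and full labeling does not prove synchrony.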